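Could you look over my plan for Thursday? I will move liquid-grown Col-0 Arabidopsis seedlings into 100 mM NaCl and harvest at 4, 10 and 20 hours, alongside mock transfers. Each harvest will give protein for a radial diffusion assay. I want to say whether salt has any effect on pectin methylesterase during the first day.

Expect similar halos throughout, because extractable activity doesn't detectably shift over that period. That alone won't answer your question.

Pour two gels, supplementing one with 100 mM NaCl and the other with water, and put the same mock extract on both. The salted gel will read much higher.

Also reserve seedlings at every harvest. Extract their alcohol-insoluble residue in boiling water, spot 5 µg sugar, and probe with 2F4 with calcium present. Treatment strengthens this de-esterification signal, possibly by stimulating enzyme already there. Base your conclusion on all three readouts.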